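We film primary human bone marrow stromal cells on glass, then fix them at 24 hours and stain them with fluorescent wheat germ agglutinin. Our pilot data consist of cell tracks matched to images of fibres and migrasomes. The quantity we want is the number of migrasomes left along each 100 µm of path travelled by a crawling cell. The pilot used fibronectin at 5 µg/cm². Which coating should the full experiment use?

Begin with where migrasomes come from. They grow on retraction fibres, which are drawn out either behind a crawling cell or where a stationary cell pulls back an edge. The total is therefore N = T + S, where T comes from trails and S from stationary cells.

If the aim were to maximise N per cell, choosing a coating for migration would neglect S. Poly-L-lysine would then be the starting choice, since it can yield more than fibronectin, probably by anchoring fibres more firmly.

Here, however, the quantity is D = 100 × T/L, where L is path length in µm. S does not appear, so extra migrasomes around stationary cells contribute nothing. The coating must support crawling, and fibronectin remains appropriate.

The solution concentration follows from dose times area divided by volume. At 5 µg/cm², covering 4 cm² with 0.5 mL requires 40 µg/mL. Seed sparsely so that each trail has one owner, then film, fix and stain as before. Count migrasomes along each recorded path, calculate D for each cell, and report the median for each independent experiment.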